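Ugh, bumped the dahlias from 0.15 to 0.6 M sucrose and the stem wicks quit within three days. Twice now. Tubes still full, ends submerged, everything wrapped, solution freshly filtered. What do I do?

Keep the 0.6 M, but feed it through a cut leaf stalk. From roughly 0.3 M, depending on humidity and sealing, sucrose can crystallize along even a wrapped wick.

Remove all but the two basal leaflets from a leaf and immediately immerse the cut central stalk (the rachis) in a tube of solution. For undivided leaves, use the petiole, cut under water. Keep the tip submerged and trim 0.5 cm after a week, sooner if uptake stalls, moving to a new leaf if that fails. Try a few dahlias first, weighing tubes against an evaporation blank and watching for scorch. Treat controls alike.

There are three causes worth considering, likeliest first:

- Sugar is crystallizing or thickening in the wick. Unwrap one and look for gritty, stiff or tacky thread. Keep wicks for 0.2 M or less, and shorten them, wet them before threading and sleeve them right up to the stem.
- The strong solution is dehydrating the wound, which then seals. Look for brown or sunken tissue at the hole. Use weaker solution at a new site, passing through the stem wall with snug contact, since dahlia internodes are hollow.
- Microbes are plugging it, since filtering doesn't sterilize the thread or the plant. Slime, cloudiness or a sour smell points here. Boil the wicks, wipe the stem with 70% ethanol and swap tubes every two days.

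To tell them apart, put a few stalled plants on water with food dye. Leave some wicks alone, replace some in the same hole and move others to new holes, then weigh the tubes the next day. If the old wicks restart, the sugar had probably crystallized or thickened. If a new wick is enough, the thread was blocked. If only a new hole works, the wound has sealed.

If leaf feeding falls short, try two wicks per plant at 0.15 to 0.2 M, in fresh holes at different heights. Judge by milligrams delivered: 1 mL at 0.15 M supplies 51 mg, while 0.1 mL at 0.6 M supplies only 21 mg.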